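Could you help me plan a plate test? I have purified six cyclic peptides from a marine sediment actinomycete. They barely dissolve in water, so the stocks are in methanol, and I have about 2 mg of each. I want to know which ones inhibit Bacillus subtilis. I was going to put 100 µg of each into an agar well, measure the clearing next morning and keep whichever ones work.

Test each at 0.05, 0.5, 5, 50 and 100 µg, always in the same volume of methanol. A hydrophobic peptide can clear well at a low dose and give nothing at ten times that amount, so testing only 100 µg could lose you an antibiotic. Add twofold steps above and below each best dose to find where inhibition starts and stops. Retest any blank high dose beside an active dilution of the same stock. Evidence for this behavior is thin, but your series will show whether it affects these six.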